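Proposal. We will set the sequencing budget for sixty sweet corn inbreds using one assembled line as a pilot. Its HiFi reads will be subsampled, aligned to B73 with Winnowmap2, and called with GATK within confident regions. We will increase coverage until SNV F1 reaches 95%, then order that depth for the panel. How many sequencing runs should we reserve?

Review. This budget assumes that wrong calls fade as observations accumulate. When every consistent difference counts as real, however, a systematic error can become more convincing with more data. Viral RNA from artificial bloodmeals offers a warning: changes probably caused by oxidation pass as variants, and replicates agree because the whole batch shares them.

Here the consistent differences come from sweet corn sequence with no counterpart in B73. Its reads are assigned to related repeats, even at mapping quality 60 within your mask. Additional coverage supports additional false SNVs, so you could buy more runs while moving further from your target. Being diploid is little comfort, since this loss can exceed the penalty for polyploidy.

Please postpone the reservation and base the pilot on minimap2. Winnowmap2 equals it on human data, but expect lower F1 in maize. Keep both in the pilot, as few samples support that expectation. Next, simulate 10-fold and 30-fold reads from the assembled line, and compare all reads with those having over half their bases from one-to-one regions. If filtering restores precision, try a closer reference or pangenome. Neither is a proven fix, so benchmark again before choosing a depth.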